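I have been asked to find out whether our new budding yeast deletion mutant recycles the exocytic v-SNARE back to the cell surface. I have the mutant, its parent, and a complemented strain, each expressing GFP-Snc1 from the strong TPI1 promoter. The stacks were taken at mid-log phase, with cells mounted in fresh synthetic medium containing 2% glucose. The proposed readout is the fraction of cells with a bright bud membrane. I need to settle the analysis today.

What GFP-Snc1 shows depends on its expression level and the state of the cell. Its bright bud outline comes largely from overexpression. When it is expressed weakly and cells are starved in acetate, it becomes diffuse almost everywhere, even though Snc2 still labels the trans-Golgi network. In that experiment I would need Snc2 to see the compartment.

My cells were growing in glucose right through imaging, with the reporter driven by a strong promoter. Those are the ordinary conditions for the Snc1 recycling assay, so I will use the existing strains and the proposed readout.

I will hide the strain names, select cells with comparable bud sizes, and classify each as having polarized surface signal or mainly internal signal. Then I will calculate the polarized fraction for each independent culture. A shift toward internal signal in the mutant, reversed by complementation, would support a defect in returning Snc1 to the surface. I will report the promoter and growth conditions with the result.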